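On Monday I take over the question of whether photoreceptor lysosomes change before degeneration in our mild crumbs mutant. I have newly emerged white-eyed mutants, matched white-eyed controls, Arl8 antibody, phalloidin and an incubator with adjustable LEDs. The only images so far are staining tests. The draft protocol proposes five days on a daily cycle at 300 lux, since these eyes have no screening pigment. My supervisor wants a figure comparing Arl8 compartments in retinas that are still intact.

I see why 300 lux seemed sensible, but it could be nearly tenfold too low. The early change needs light and vitamin A, probably because rhodopsin turnover supplies the degradative load. I could end up with healthy retinas and a false negative. Dark nights are the better protection, since this allele stays intact for ten days on a bright cycle. Constant bright light would spoil the comparison by making controls cluster too.

I will therefore set 12 hours at 2,100–2,500 lux and 12 hours of darkness, at 25°C, with the meter placed beside the vials. Adults get five days on food containing carotenoids. Siblings will stay in complete darkness, where the mutant's increase should vanish.

These settings rest on one allele in one laboratory, and the lowest effective brightness is unknown, so I will pilot our LEDs. Controls should have Arl8 rows along the photoreceptors, near the rhabdomere bases. If I see neither rows nor many clusters, I will raise the light. If large clusters abound, I will look for night leaks or excess exposure.

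I will dissect around six hours after lights-on and stain both genotypes together. Phalloidin must show intact mutant rhabdomeres, or I will shorten or dim the exposure. Any other mutant would need its own pilot.

For measurement, I will outline lengthwise ommatidia using phalloidin, in slices at least 1 µm apart. My spot threshold will be the region's mean Arl8 intensity plus five standard deviations. I will average size and intensity per stack, then divide by that experiment's control mean. Stacks from one retina get combined because they are not independent. Counts and aspect ratios will not distinguish these genotypes.

If mutant spots are larger and brighter, my caption can describe a change that precedes degeneration. Claiming impaired degradation, or a cause of later damage, would take further experiments.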